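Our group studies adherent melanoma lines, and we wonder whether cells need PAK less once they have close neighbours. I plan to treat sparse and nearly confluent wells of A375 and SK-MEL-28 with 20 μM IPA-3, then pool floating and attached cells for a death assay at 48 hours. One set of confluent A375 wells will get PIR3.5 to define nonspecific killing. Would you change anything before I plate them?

I would expand the PIR3.5 arm and measure how much IPA-3 reaches the cells. Both concerns come from limited experience with blood-derived lines, so their size in melanoma is something you must establish.

Although inactive against PAK, PIR3.5 can outkill IPA-3 by a wide margin in particular lines. One set of wells therefore cannot define everyone's background. For each line at each density, run a 48-hour pilot containing vehicle and 5, 10 and 20 μM of either compound. Keep the isomer as a comparator where it stays close to vehicle. Where it is clearly toxic, show that result unsubtracted and draw no conclusion from it about IPA-3's target.

Crowding could also mimic your hypothesis, because densely grown cells may each accumulate less inhibitor. Harvest parallel wells after an hour, leave them unstained, and measure 450 nm emission under 405 nm excitation by flow. Measure cell diameters too, then calculate (mean treated signal − mean untreated signal) / diameter³. Compare survival at similar values.

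Finally, confirm any density effect with an unrelated inhibitor and PAK depletion, checking for comparable loss of phospho-PAK.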